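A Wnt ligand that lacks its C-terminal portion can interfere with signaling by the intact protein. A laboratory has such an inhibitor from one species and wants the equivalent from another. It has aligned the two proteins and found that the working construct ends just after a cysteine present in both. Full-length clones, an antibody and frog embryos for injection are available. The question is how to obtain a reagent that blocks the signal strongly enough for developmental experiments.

Consider what produces the phenotype. Injected mRNA is translated, some of the product accumulates, and that protein interferes with signaling. Roughly, inhibition depends on dose, protein accumulated per unit dose, and activity per molecule. An alignment measures neither of the last two, and both can depend on the residues near the cut.

The best endpoint therefore need not transfer, even with a native ending and the cysteine intact. Stopping 12 residues earlier strengthens human WNT11 but weakens frog Wnt11b. The procedure follows from this.

1. Because position cannot predict potency, build several versions together: the aligned endpoint, one about 12 residues earlier, and any affordable neighbors. For human WNT11, include 283 and 271, favoring 271.
2. Because foreign tails can destroy activity, add no terminal residues. For a frameshift variant, make tail-deleted and tail-corrected versions to separate length from composition.
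3. Hold dose constant by injecting equal mRNA amounts into siblings, with full-length ligand and the established inhibitor as references.
4. Measure accumulation by western blot against a shared epitope. Relative abundance = (candidate band / its loading control) / (full-length band / its loading control). Low abundance warns of weakness, whereas dimerization does little to separate candidates.
5. Establish direction by scoring pitx2c after dorsal injection as left, right, bilateral or absent. Wnt11 excess mainly gives bilateral expression, and inhibition increases absence. Both disturb gastrulation and lower β-catenin reporter activity.
6. Choose a candidate that accumulates well and increases absence. Confirm reduced nodal1 in the left-right organizer, using plasmid injection to help preserve that tissue, and attempt wild-type rescue.
7. Set embryo numbers from each construct's pilot rates, since no reliable potency ratio exists.

The evidence is limited to one ortholog pair overexpressed in frogs, and abundance does not measure degradation or secretion. Residue 271 is no proven optimum, and other Wnts need their own series.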